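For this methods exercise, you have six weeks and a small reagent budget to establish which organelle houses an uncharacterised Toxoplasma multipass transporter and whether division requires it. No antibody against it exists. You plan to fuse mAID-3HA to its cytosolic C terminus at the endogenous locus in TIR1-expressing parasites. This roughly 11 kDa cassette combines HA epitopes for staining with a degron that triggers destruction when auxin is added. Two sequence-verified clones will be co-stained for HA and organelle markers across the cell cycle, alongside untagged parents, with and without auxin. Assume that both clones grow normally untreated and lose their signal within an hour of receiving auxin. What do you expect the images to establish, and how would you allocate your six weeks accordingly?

I expect an HA pattern that disappears with auxin, but what would that prove? Background staining is excluded by the untagged parents and the loss of signal. A clonal accident is unlikely with two verified clones, and a degron hidden from TIR1 is ruled out by depletion within an hour. So the images will show where the fusion protein lives.

Does the native transporter live there too? I know that membrane proteins often carry sorting signals in their cytosolic tails, some of which must sit at the very end. Adding 11 kDa there could leave the protein in the ER, Golgi or another trafficking compartment, with crisp and convincing colocalisation. Both clones would share that error, and auxin would erase a misplaced signal just as well.

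Normal growth seems reassuring, but I don't yet know that the gene matters. If it is dispensable, complete misrouting could cost nothing. If it is essential, a faint, correctly delivered fraction might sustain growth while the bright majority sits elsewhere. Even death on auxin would not show that the visible pool is the working one. Mislocalisation is only a risk, but none of my controls can detect it, and it would overturn half my answer.

The division experiment is safer, because a cytosolic degron should be accessible in most of the plausible destinations. An auxin-dependent defect absent from the parents would be good evidence of requirement, wherever the staining lies.

I will therefore keep the degron clones and, in week one, start an endogenous line carrying only a small HA tag in a poorly conserved loop, leaving both termini native and reusing my antibody. Weeks one to three go to the planned imaging and to replication, daughter budding and plaque assays. Weeks four and five go to verifying the new line and comparing localisations, with week six for repeats. If the patterns agree, I will name the organelle with reasonable confidence. If they differ, I will report the division result and leave the native location unresolved.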